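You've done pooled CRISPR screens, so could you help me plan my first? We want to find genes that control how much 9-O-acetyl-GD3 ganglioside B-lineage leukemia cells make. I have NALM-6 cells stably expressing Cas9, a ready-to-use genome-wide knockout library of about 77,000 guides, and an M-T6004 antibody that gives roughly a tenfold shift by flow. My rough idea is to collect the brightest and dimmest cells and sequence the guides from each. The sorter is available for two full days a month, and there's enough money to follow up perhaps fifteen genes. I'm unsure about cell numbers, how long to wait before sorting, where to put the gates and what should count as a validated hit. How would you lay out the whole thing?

M-T6004 also binds glycoproteins in pre-B leukemia, so hits could change staining without changing the ganglioside. Their contribution in NALM-6 is uncertain, so first blot lysate with it and confirm the lipid by mass spectrometry or thin-layer immuno-overlay, avoiding alkali.

I haven't run screens myself, but I'd use two independent replicates, transducing 130 million cells each at 30% infection for 500-fold coverage. Select, maintain at least 40 million cells, and sort around days 12 to 14, allowing existing ganglioside to turn over.

Give each replicate one sorter day. Stain 100 million cells cold, collect the top and bottom 10% of live singlets, and retain 40 million unsorted. Amplify all recovered DNA, sequence at 500 reads per guide, and analyse with MAGeCK. Look for ST8SIA1 and CASD1 among the dim hits.

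Choose fifteen genes supported by multiple guides in both replicates. Call one validated when two new guides reproduce the shift, editing is confirmed, guide-resistant cDNA rescues it and 9-O-acetyl-GD3 changes in lipid extracts. Stain GD3 alongside to distinguish altered acetylation from precursor supply.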